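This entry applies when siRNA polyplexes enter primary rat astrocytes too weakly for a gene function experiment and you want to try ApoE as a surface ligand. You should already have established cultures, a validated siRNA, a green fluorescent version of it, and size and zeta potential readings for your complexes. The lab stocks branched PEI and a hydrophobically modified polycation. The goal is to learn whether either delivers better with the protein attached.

1. **Omit polysorbate 80, even if a solid nanoparticle recipe calls for it.** This matters more than any later adjustment. Precoated polyplexes can bind extra ApoE and pass size and charge checks, yet enter cells no better than naked siRNA. Smaller amounts can destabilize PEI complexes. Screen any other surfactant for its effect on uptake before involving ApoE.

2. **Work out the polymer dose.** Multiply pmol siRNA by nucleotides per duplex, by the N/P ratio, and by mass per protonatable unit to obtain pg. This sets the charge balance. Use 43 g/mol for PEI and begin around N/P 7.

3. **Form the complexes.** Add polymer to siRNA in 10 mM HEPES, pH 7.2, and give them 30 minutes to assemble.

4. **Introduce ApoE directly.** Use 12.5 µg/mL for one hour at room temperature. Try concentrations on either side, because the optimum is unknown.

5. **Dose the astrocytes.** Apply 50 pmol labelled siRNA per well in a 24-well plate, serum-free, for 24 hours. Free siRNA defines the floor, and volume-matched uncoated polyplexes reveal what the protein adds.

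6. **Quench with trypan blue before flow cytometry.** Hydrophobic carriers especially cling to membranes and would otherwise inflate the reading.

7. **Examine binding in a spare batch.** Pellet it twice at 12,500 g for 10 minutes to remove free protein, then run SDS-PAGE with an ApoE standard. PEI may show nothing by Coomassie staining.

8. **Select on uptake and knockdown.** Buffer measurements cannot establish delivery. Look for a minor gain with PEI and a greater one with the hydrophobic carrier. These expectations come from limited glioma cell work and need confirming in astrocytes.

9. **Keep conclusions narrow.** Receptor involvement requires a competition test, for example with receptor-associated protein. Success in culture does not establish brain delivery, since adsorbed ApoE may come off in blood.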